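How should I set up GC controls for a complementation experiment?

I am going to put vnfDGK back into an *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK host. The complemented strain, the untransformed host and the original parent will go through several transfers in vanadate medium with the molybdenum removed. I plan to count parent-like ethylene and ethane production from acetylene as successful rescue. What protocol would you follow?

Assay the host against the parent first, because you should expect it to pass your rescue test with no insert at all. After prolonged Mo starvation with vanadate, it makes ethylene at about the parental rate, with the same ethane share of roughly 0.6%. It also builds up abundant NifDK. That protein may be picking up the vanadium cofactor, although this is only a possible explanation.

1. Use PCR to confirm both deletions, and blot derepressed cells for NifDK, VnfK and VnfG.
2. Mix nitrogen-free medium with 1 µM vanadate, omitting molybdate. About 2–4 nM Mo remains even with clean reagents and glassware, so remove it by adding Mo-starved wild-type cells for an hour. For the ammonium version, then add 28 mM ammonium acetate and wait one more hour. Pellet the cells and filter the medium into polypropylene.
3. Transfer each strain at least three times in the depleted ammonium version, since cells store Mo. Wash, resuspend at OD600 0.3 in the depleted nitrogen-free version, and allow 8 hours at 30°C. Check the cells' Mo content by ICP-MS.
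4. Prepare host and parent both with and without 1 µM Mo. Include cell-free vials and a ΔnifDK culture.
5. Give 5 mL of culture 1.5 mL of acetylene in a sealed 26 mL vial, and shake at 30°C for 30 minutes.
6. Load 500 µL of headspace onto Porapak N (50–80 mesh) at 60°C. Verify your sensitivity before calling ethane absent, as even depleted ΔnifDK gives only about 1%.

With Mo, host and parent should both give around eight times more ethylene and no detectable ethane. The depleted vials decide your design. If the host is at background and the parent is active, you can use the host as your negative control in that medium. If the host is active, do not use it as a blank, and do not claim rescue without evidence beyond these two gases.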